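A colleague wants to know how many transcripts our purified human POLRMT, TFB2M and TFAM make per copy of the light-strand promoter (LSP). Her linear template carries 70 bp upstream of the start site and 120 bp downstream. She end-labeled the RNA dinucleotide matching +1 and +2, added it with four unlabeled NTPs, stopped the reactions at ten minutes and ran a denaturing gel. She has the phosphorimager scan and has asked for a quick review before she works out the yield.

I would repeat this with the 5′-phosphorylated trinucleotide matching +1 to +3. The LSP transcript starts with three identical bases, and the dinucleotide slips when given that nucleotide. It can also add the +4 nucleotide too early, forming a dead-end trimer. Her gel may therefore understate the promoter, though by how much is not established.

She may distrust a homopolymer and prefer the +2 to +4 trimer, which ends on a different base. However, that is the same molecule as the dead end, and it primes poorly. The homopolymer trimer extends efficiently and specifically. This ranking is qualitative, so the repeat should include her own check.

1. Label the +1 to +3 trimer on its 5′ phosphate, and keep the dinucleotide for comparison.
2. Give each primer the repeated nucleotide alone, and look for a ladder, which means slippage. Separately give the +4 nucleotide alone, which should efficiently lengthen the trimer by one base.
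3. Supply all four unlabeled NTPs and confirm the run-off length by denaturing PAGE. Adding one base is not enough, since the dinucleotide does that on its way to a dead end.
4. Use about 100 nM template with 1 µM each of POLRMT and TFB2M. Raise the primer until yield levels off, keeping it in excess over product.
5. Titrate TFAM around 300 nM, because too much inhibits. Her upstream DNA is long enough for LSP.
6. Check that sampling falls in the linear phase, usually 5–15 minutes, and stop the gel before free primer runs off.
7. Calculate run-off concentration as total primer concentration × run-off counts ÷ total lane counts, then divide by template concentration.

She can expect roughly 5–10 transcripts per template from activated LSP. She should report the figure as primed RNA, because chains started without primer carry no label.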